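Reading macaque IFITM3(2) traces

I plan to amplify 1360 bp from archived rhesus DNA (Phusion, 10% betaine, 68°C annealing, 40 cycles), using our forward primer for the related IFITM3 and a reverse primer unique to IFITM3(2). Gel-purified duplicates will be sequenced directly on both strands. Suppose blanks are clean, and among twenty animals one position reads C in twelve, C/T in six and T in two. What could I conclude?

The obvious reading is a C/T polymorphism in IFITM3(2), with twelve CC, six CT and two TT animals.

Co-amplified IFITM3 could mimic heterozygosity if the genes differed at this position. However, exponential amplification needs both primers, and the reverse is unique to IFITM3(2). The forward primer alone copies IFITM3 only linearly, which is negligible. Co-amplification would also tend to give mixed peaks in every animal at many positions, whereas you have both clean homozygotes.

The polymorphism therefore holds. The T allele frequency is 10/40, or 25%, in your sample, and the counts fit Hardy–Weinberg expectations of roughly 11, 7.5 and 1.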